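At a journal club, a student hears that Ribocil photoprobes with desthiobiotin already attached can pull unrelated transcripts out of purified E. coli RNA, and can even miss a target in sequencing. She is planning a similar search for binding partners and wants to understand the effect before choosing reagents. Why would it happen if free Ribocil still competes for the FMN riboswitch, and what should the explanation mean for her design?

**1. Where does the unrelated RNA come from?**

Its capture needs no Ribocil, since a pretagged probe lacking the ligand brings it down too. The tag or its linker probably makes weak contacts with RNA that crosslinking then fixes. Competition at the riboswitch reports on a separate event, the ligand binding its site, and looks about the same for pretagged and alkyne probes.

She can detect the background by running the full probe, its ligand-free version and DMSO at her working dose, then measuring the riboswitch and two unrelated transcripts by RT-qPCR. Equal recovery of unrelated RNA by both compounds, well above DMSO, reveals it. A ligand-free signal near DMSO means those transcripts show no sign of it.

**2. Does that background explain the missed target?**

It may, but low read coverage is another possibility. The miss applies at 100 µM without rRNA depletion, when each probe is analyzed against its own ligand-free control. Compared directly, the pretagged and alkyne probes give similar sequencing profiles.

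**3. What design should she choose?**

She should crosslink first and tag afterwards. That route also introduces a click reaction and a second precipitation, so its advantage cannot be assigned to tag timing alone, and she should reproduce every step.

She sets up a diazirine-alkyne probe and a matched ligand-free control at one concentration, each with 5–10 µg of refolded RNA. After 30 minutes in the dark at 37 °C, she crosslinks at 365 nm for 15 minutes and precipitates with ethanol. The click takes one hour at 37 °C in 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM sodium ascorbate. She then precipitates again and captures on streptavidin.

She can expect two- to threefold better selectivity by RT-qPCR and comparable target recovery. Because some background survives, she should sequence both samples and use the ligand-free one as her baseline.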